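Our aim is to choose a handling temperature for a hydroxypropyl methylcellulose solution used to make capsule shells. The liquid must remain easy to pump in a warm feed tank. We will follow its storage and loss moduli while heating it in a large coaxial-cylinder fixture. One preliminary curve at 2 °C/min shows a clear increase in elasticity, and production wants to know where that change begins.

Previously unheated samples will be ramped at four rates spanning 0.2–2 °C/min. We will graph the G′ upturn temperature against rate and adopt the value at which the slow end levels off. The preliminary curve cannot serve as an upper bound, because quick heating may understate the temperature if the probe lags the solution. Support for this is limited and conflicting, so our graph will decide the error's direction. The upturn will be reported as possible pre-gel association, which may begin before the material either sets or turns turbid.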